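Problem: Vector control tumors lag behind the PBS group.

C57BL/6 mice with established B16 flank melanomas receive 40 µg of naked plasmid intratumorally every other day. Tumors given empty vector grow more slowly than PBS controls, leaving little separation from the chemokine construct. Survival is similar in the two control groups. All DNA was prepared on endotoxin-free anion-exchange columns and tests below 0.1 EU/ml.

Suspect a co-purified immunostimulant before blaming CpG motifs. Endotoxin testing does not detect every bacterial product, and Triton X-114 extraction can remove most of this activity without altering the sequence.

Treat the control and chemokine plasmids alike, with endotoxin-free reagents. Adjust each to 0.8 mg/ml in TE and add pH 5.2 sodium acetate to 0.3 M. Vortex in 0.03 volumes of TE-equilibrated Triton X-114. Incubate for 15 minutes on ice, then ten at 37°C. Centrifuge for two minutes at 400 × g at room temperature, because cooling remixes the phases. Move the top phase to a clean tube and extract twice more. Recover the DNA with 0.7 volumes of isopropanol, wash with cold 70% ethanol, and redissolve in TE.

This remedy rests on sparse evidence, and the contaminant is unidentified. Verify it against PBS and unextracted vector from the same batch, matching dose and supercoiled fraction. Use growth curves, since survival can hide the effect. If the lag disappears, contamination is implicated. If it remains, investigate DNA sensing.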